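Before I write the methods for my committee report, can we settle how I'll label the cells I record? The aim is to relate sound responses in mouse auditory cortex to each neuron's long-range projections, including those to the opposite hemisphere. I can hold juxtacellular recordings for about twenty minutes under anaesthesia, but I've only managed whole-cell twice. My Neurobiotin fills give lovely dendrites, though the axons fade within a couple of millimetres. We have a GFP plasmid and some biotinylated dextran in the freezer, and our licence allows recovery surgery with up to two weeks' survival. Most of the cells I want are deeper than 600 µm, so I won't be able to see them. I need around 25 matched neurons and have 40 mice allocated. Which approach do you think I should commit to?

I'd commit to juxtacellular recording followed by electroporation of your GFP plasmid through the same pipette, subject to a short pilot. It works blind, builds on your existing skill, and the cell keeps making label, which gives you the best chance of filling callosal axons.

- Fill the pipette with potassium gluconate internal solution, even if you use saline for Neurobiotin. Saline or ACSF can give good recordings but no expression, possibly because sodium harms permeabilised cells, though the cause is uncertain. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm.
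- Check that the plasmid is endotoxin-free and has a strong promoter such as CAG. Use about 100 ng/µl and filter the mix, with tips around 5 to 10 MΩ.
- Run your sound protocol first, keeping it to 10 to 15 minutes so you still have good contact.
- Start with −10 V, 0.5 ms pulses at 50 Hz for one second, then withdraw slowly. Check that your amplifier can deliver this, as the nanoamp currents used for Neurobiotin are far smaller. Otherwise you'll need an isolator switched onto the electrode, with the headstage protected.
- Attempt two or three well-separated cells per mouse, logging depth and position against the surface vessels. Discard ambiguous matches, and remember that overlapping axons must be traced back to their somata.
- Allow 10 to 14 days' survival, then immunostain serial sections through both hemispheres for GFP.

Yield is the main risk. Spend six mice on the pilot, counting success as an identified cell with axons filled to their endings. The remaining 34 must then give about three neurons per four mice, which means roughly 25 to 30% success at three attempts each. That is plausible but demanding, so present 25 as a target and put this checkpoint in the report.

If expression is too rare, check the solution and plasmid, then fall back on juxtacellular biotinylated dextran, ideally 3 kDa, with about a week's survival. It persists much longer than Neurobiotin and uses your usual filling technique, although distant branches may be faint. If knowing only whether a cell projects contralaterally would suffice, inject a retrograde tracer there a week beforehand and keep your Neurobiotin fills. I wouldn't spend these mice learning whole-cell.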